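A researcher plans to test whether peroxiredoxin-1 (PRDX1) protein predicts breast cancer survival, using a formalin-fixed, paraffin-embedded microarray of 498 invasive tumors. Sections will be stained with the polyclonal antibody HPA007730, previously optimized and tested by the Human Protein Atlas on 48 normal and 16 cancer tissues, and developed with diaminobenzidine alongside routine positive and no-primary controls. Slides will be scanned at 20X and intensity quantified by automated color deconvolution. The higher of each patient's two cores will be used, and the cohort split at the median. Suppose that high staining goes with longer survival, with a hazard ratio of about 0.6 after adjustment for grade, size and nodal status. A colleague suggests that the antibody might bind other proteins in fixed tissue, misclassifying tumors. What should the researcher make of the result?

Your colleague's suggestion is reasonable in principle, since PRDX1 has close relatives, particularly PRDX2, and a no-primary control cannot reveal what the primary antibody binds. The Atlas testing supports sensible staining in fixed tissue without proving specificity. However, background unrelated to outcome would generally blur the groups and pull the hazard ratio towards one. To create a value of 0.6, another protein would have to account for much of the variation in staining and itself track survival. PRDX1 is abundant and the antibody has been optimized for this material, so that is the less likely explanation.

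Tumor subtype also deserves a look, because your adjustment omits receptor status. If staining tracks estrogen receptor expression, part of the advantage could overlap with that known predictor, although adjusting for grade already captures some of this.

I would read the result as evidence that higher PRDX1 staining marks better prognosis, with roughly 40% lower hazard after accounting for grade, size and nodes. It does not show that PRDX1 is protective. Add receptor status to the model, confirm the antibody on fixed PRDX1-knockdown and control cell pellets, and test the same cut-off in an independent cohort.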